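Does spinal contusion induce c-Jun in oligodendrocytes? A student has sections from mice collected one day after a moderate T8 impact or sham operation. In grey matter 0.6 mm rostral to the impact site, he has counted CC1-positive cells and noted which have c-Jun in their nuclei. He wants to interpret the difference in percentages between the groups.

Injury can make nearby neurons CC1-positive, so his count may mix two populations. Among T counted cells, suppose fT are neurons with c-Jun positivity N, and (1 − f)T are oligodendrocytes with positivity O. Adding their positive cells and dividing by T gives:

Observed rate = f × N + (1 − f) × O.

Shams have f near zero. Injury therefore shifts the rate by f × (N − O) even with O unchanged. Existing evidence does not establish f, so he should estimate it using NeuN and morphology, then compare O directly, per mouse, in cells carrying both CC1 and nuclear SOX10.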